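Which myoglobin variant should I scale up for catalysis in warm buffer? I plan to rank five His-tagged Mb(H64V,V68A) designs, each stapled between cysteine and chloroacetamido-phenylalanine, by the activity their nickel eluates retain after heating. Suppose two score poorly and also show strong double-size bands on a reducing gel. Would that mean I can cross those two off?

**Best answer:** Not yet. These stapled myoglobins can link into dimers and oligomers when prepared with a His tag and nickel, so your ranking could bury a good site. The evidence is only qualitative, and nobody knows why that route is worse.

Myoglobin is easy to purify untagged, so remake all five by cation exchange at pH 6.0. Check for monomer on a gel and for the 36 Da stapling loss by mass spectrometry, then remove leftover dimer by gel filtration. Choose your catalyst from heating assays on those preparations.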